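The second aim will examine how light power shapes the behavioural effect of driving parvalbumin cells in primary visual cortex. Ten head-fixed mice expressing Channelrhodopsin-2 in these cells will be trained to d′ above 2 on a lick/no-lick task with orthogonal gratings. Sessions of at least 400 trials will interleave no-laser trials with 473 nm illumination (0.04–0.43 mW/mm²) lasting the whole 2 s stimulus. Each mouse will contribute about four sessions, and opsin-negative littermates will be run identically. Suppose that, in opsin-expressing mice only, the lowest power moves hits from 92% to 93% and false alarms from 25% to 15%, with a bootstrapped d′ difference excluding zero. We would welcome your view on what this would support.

Your rates correspond to a d′ of about 2.08 without the laser and 2.51 with it, while the criterion moves from about −0.37 to −0.22. The measure was developed for attentive observers near threshold, whose errors come from overlapping sensory signals. It relies on rates staying clear of the extremes and on few errors having other causes, so it is worth asking whether thirsty mice viewing orthogonal gratings qualify.

A ceiling on hits could conceal an improvement. At 92% there is limited headroom, but false alarms have plenty, and you have detected a change there. With hundreds of trials per mouse, neither rate should need a correction for extreme values. A ceiling could make you understate the benefit, but it has not hidden it.

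The other possibility is that the laser simply makes mice less willing to lick. Under the standard model, a criterion shift large enough to take false alarms from 25% to 15% would lower hits to about 85%, well below your 93%. Unequal variances would not rescue that account, because a stricter criterion still cannot raise hits. It could survive if nearly all misses were lapses and most false alarms were impulsive licks that the stimulation selectively prevented. That is possible in this task, but it would change the explanation for the better performance without removing it. Lick latencies and a smaller orientation difference would help separate those explanations.

The result would support the conclusion that weak activation of V1 parvalbumin cells modestly improves discrimination performance, by about 0.4 in d′, mainly through better rejection of the no-go grating. Interleaving accounts for drifting motivation, and the littermates account for light acting as a cue or heating the tissue. I would report both rates and the small criterion shift, confine the claim to this power, and leave sharper sensory coding as a hypothesis for recordings to test.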